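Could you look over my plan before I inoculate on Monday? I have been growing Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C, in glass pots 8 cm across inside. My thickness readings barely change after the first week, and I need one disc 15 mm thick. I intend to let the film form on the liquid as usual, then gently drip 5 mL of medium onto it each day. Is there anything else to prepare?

Your film will be floating freely. Although 5 mL is only 1 mm deep, it can push the film under, and repeated regrowth will give you loose sheets. Before inoculating, clamp sterile woven stainless steel mesh level with the fill line. Buy the 1 mm aperture so that cellulose grows in and holds. It merely sits on 0.2 mm mesh, while 2 mm mesh keeps more of your disc when you peel. That size is only roughly established, so check that the first film has attached, then feed as planned.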